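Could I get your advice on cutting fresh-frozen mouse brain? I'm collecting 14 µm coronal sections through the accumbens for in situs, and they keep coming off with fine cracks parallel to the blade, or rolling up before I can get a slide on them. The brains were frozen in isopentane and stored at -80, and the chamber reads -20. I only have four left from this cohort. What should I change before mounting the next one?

Your tissue is most likely too cold, which makes it brittle and can explain both the cracks and the curling. Let the next brain equilibrate in the cryostat for an hour, with the chamber at about -16 and the specimen head, if separately controlled, at -14 to -15. To check, rest a gloved thumb on the block face for two or three seconds and cut again. If the next section or two improve, temperature is the cause. Adjust a degree or two at a time, waiting ten minutes between changes, and go colder if sections wrinkle or stick.

If rolling persists, fit a fresh blade and adjust the anti-roll plate. It should be cold, clean and unchipped, with its edge parallel to the blade and barely beyond it. Advance it if sections curl in front of the glass, and pull it back if it touches the block. Alternatively, leave a rim of OCT around the brain and guide that down with a chilled brush. Cut with a slow, even stroke and pick up promptly on a room-temperature Superfrost Plus slide.

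Cracks that survive warming suggest vibration. Tighten the blade holder and chuck, check the clearance angle against the holder's recommendation, and trim off the cerebellum so the brain sits on a broad, flat base of OCT. If it still cuts badly, try 16 to 20 µm, which usually works for in situs at the cost of slightly more cell overlap.

With only four left, settle the settings on a leftover block or spare brain, then confirm them in the tissue in front of the accumbens. You want five or so clean sections in a row before reaching about bregma +2.0. Keep finished slides in the cryostat until you can seal them in a box at -80.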